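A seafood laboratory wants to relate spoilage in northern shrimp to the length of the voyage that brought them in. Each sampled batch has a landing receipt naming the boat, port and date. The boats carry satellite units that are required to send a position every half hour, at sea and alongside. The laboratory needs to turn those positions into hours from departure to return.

Consider how a port call becomes data. A boat steams in, unloads and steams out, but its unit may be silent throughout, whatever the rules require. A harbour polygon then contains no record, and two voyages become one. Flagging the silence still gives that batch no usable duration.

Suppose the last position is at time t1, a distance d1 from the dock, and the next is at t2, a distance d2 away. At transit speed v, visiting the dock takes (d1 + d2)/v of travel. What remains is

spare time = (t2 − t1) − (d1 + d2)/v.

If this allows a stop, and the boat was inbound before and outbound afterwards, split the track. Trawling could also fill that time, so tune distance, speed and gap thresholds per port against known voyages, and confirm with a receipt from a reachable port.

The same travel times give arrival = t1 + d1/v and departure = t2 − d2/v. Splitting at the midpoint would instead count the stay as voyage time. For long approaches, use mean transit times from gap-free tracks, by port and direction.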